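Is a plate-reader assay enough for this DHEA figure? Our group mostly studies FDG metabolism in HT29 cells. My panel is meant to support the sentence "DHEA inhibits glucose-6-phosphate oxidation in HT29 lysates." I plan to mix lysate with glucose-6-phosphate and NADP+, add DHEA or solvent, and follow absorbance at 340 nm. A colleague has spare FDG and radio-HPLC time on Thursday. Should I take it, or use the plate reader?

Use the plate reader. Your sentence concerns the natural substrate in lysates, which is exactly what that assay measures.

Trouble arises when someone uses such a result to predict what FDG will do in living cells. In intact HT29, DHEA can increase both FDG uptake and the proportion in oxidised products, despite blocking most glucose-6-phosphate oxidation in lysates. That response varies between labs, so anyone making a claim about FDG should check it with the tracer in their own cultures. Your panel makes no such claim.

Put equal lysate protein in each well and match the solvent concentration throughout. Include blanks without glucose-6-phosphate, both with and without drug. Take slopes from the early, linear part of each trace and subtract the matching blank. Percentage inhibition is 100 × (1 − DHEA rate / vehicle rate). At 100 µM DHEA, expect most of the activity to disappear.

Repeat with independently prepared lysates, plot the rates, and let someone else have Thursday's slot.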